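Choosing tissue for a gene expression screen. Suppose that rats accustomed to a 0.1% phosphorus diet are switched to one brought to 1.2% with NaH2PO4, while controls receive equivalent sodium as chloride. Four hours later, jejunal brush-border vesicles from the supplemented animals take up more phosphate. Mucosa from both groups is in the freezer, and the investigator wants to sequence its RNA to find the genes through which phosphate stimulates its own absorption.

The screen will inherit every difference between the diets. Dihydrogen phosphate acidifies food, here supplying roughly 280 mmol of acid per kilogram, and sodium chloride does not reproduce that load. Genes responding to acid would therefore be labelled phosphate-responsive.

Before sequencing, prepare a second high-phosphate diet. For pH 7.2, start with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram. Measure all diets, including the base, in identical water slurries, and adjust the base and blend until they agree. Balance sodium and potassium, and check urine pH and blood bicarbonate, since equal food pH does not guarantee equal acid load.

Feed the low-phosphate, acidic and blended diets side by side on one schedule, and measure uptake again. A rise with both supplements supports a screen for phosphate-driven stimulation. A rise confined to the acidic diet means that the screen would be explaining a formulation effect.

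This comparison is necessary because pH-matched diets have not reproduced the rise, although the evidence is thin, laboratories disagree, and acidity remains an unproven cause.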